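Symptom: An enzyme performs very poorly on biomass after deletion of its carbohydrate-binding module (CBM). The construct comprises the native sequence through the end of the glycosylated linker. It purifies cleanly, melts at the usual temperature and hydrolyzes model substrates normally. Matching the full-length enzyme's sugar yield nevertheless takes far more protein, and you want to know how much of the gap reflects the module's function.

Possible cause: The remaining linker may push performance below that of the catalytic domain by itself, making the CBM look several times more valuable. Normal quality checks cannot rule this out. Nonspecific binding is one unproven explanation.

Test: Express a domain-only version alongside the other two in one host. Keep a few residues beyond the domain's last helix, stopping short of the Ser/Thr-rich stretch. A closer cut may lower stability, so measure melting temperatures, assay well below the lowest, and add residues back if needed. Run biomass dose curves covering a hundredfold molar range or more, holding time and other enzymes constant. Interpolate equal-yield doses at several targets, with error estimates.

Interpretation: Divide the linker-bearing dose by the domain-only dose. A value clearly above one indicates a linker penalty. In that case, report it after the domain-only to full-length dose ratio, which is the net benefit of the CBM and linker.

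Limits: Reports conflict, and short or unglycosylated linkers may be unaffected. Confirm the diagnosis under your own conditions.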